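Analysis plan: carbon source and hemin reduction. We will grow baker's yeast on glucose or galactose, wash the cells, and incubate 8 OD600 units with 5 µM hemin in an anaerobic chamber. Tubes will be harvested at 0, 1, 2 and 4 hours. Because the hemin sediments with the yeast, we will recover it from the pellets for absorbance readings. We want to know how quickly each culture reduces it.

Each pellet will receive 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, anaerobically, and be centrifuged immediately. Only the separated supernatant will be brought to 20% pyridine. We will avoid the customary 40% reagent because, on cells, it makes the ferrous signal climb, probably through lysis, inflating apparent reduction. Evidence for this choice is limited, so we will confirm that four scans within 15 minutes agree. Percent reduced will be 100 × A557 before dithionite / A557 afterward, and we will compare its slope over time between carbon sources.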